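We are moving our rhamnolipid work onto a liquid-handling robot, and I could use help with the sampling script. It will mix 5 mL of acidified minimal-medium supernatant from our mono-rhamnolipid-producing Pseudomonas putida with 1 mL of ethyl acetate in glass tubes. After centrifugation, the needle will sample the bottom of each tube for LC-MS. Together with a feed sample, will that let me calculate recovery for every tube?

No, the needle must sample the clear top layer too. At this ratio the water loses nearly all its rhamnolipid, but roughly a third to three quarters never reaches the clear solvent, and automation does not remove that risk. Set the feed to pH 3, which gives the least interphase between the layers, while still expecting a loss of a third or more. Keep that interphase until the mass is accounted for. Measure the clear solvent's actual volume, and have the script report recovery as solvent concentration times that volume, divided by the starting mass.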